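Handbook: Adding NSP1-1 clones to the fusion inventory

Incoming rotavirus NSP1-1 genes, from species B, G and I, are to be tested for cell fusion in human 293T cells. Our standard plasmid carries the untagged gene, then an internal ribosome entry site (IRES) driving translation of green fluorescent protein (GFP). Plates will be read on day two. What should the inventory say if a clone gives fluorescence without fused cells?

1. Enter it as pending, while accepting clones that clearly fuse. Two species I proteins give green, unfused 293T cells from IRES-GFP at about 48 hours, although alone they fuse weakly at 18.
2. Clone the gene alone into the same backbone. Add no tag, since C-terminal FLAG leaves those two proteins undetectable or mislocalized.
3. Transfect both formats equally, so that they are comparable. Use 0.1 µg DNA with LyoVec and about 2 × 10^5 cells per well in 24-well plates.
4. Include empty vector, a known fusion protein and a GFP plasmid to check background, fusion and uptake.
5. Stain nuclei and F-actin in separate wells at 18 and 48 hours, because either timing or format could be to blame.
6. If the known protein fails, fix the assay before calling negatives. If only the candidate fails throughout, try monkey Cos7 cells and check expression.
7. Otherwise, enter the clone as active and use the format and time that show fusion. Keep the reporter if both formats always fuse.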